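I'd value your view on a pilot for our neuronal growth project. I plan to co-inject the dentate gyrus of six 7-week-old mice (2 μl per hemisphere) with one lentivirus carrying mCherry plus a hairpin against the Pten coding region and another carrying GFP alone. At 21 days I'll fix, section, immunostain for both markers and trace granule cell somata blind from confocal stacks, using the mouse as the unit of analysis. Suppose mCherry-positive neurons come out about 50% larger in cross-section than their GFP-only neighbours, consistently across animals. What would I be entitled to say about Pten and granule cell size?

The readout is the outline of a fluorescently filled soma, so it responds both to true size and to how the edge is drawn. Because the two populations carry different markers, a brighter mCherry stain could inflate their apparent difference. However, a 50% gain in area means about 22% in diameter, or roughly 2 μm on a 10-μm cell. Blur in reasonably exposed confocal images shifts edges by only a few tenths of a micrometre, which is well short of that. Injection damage and fixation shrinkage are shared by neighbouring cells.

The more substantial question is whether the hairpin acts through something other than Pten. Hairpins can repress unintended transcripts or burden the microRNA machinery, and GFP alone controls for neither. To change the interpretation, though, such effects would have to produce most of a large, consistent enlargement. If Pten were untouched, the likeliest outcome would be cells of similar size, or smaller, unhealthy ones. An accidental hit on another growth suppressor is possible, but hypertrophy is precisely the established consequence of losing Pten, which releases PI3K–Akt–mTOR signalling, and it also follows genetic deletion in granule cells with no hairpin involved. An off-target explanation is therefore much less likely than the intended one.

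The result would support saying that the Pten-targeting hairpin enlarges granule cell somata by about 50% in cross-section at 21 days, consistent with Pten normally restraining their growth. The comparison with neighbours indicates that the effect arises mainly within the transduced cells. That is a sound pilot conclusion, although it does not measure the degree of knockdown or independently prove specificity. Staining spare sections for Pten and phospho-S6 would confirm that the pathway was engaged, and a second hairpin or a hairpin-resistant rescue would complete the attribution in the full study.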